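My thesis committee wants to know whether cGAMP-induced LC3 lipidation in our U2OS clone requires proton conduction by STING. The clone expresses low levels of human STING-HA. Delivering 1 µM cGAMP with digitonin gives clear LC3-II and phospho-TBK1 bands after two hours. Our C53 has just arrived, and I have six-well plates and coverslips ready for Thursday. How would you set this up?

Most people would put C53 straight into the cGAMP buffer and take absent LC3-II with intact phospho-TBK1 as the answer. Unfortunately, that treatment can confine STING to pre-Golgi puncta. TBK1 is activated there, but STING never gets to the main site of lipidation. Reports conflict on how general this is, so give that condition its own coverslip.

Use Thursday to establish timing. Fix at 0, 30, 60, 90 and 120 minutes, and label HA, GM130 and LC3. For each cell, divide HA intensity within the Golgi by total HA intensity. The peak should come near 30 minutes, before LC3 dots develop.

For the blot, permeabilize with cGAMP for 5–10 minutes and return the cells to plain medium. **Add C53 at your measured peak**, keeping it on until lysis at 120 minutes. Be punctual, since it won't undo completed lipidation. Include both single treatments and simultaneous dosing.

Show your committee confocal evidence that STING entered and left the Golgi, plus suppressed lyso-pHluorin brightening. With those, losing LC3-II argues for channel dependence, within the limits of an inhibitor's specificity.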